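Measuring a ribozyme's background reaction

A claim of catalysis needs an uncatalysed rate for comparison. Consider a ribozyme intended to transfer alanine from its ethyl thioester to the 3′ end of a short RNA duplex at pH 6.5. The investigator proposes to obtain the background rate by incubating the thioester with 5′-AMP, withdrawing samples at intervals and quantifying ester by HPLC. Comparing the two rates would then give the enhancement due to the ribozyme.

That baseline would flatter the catalyst. Under these conditions, 5′-AMP yields much less ester than adenosine, whereas the terminal diol of RNA reacts well unaided. The shortfall arises in the reaction tube, so it affects chromatography as much as any other readout.

Unprotected adenosine is the appropriate small model. It reacts comparably to phosphodiesters, and little ester forms at its 5′-hydroxyl. Incubate it at 20 mM with 200 mM thioester in 0.5–1 M MES, pH 6.5, keeping withdrawn samples cold and mildly acidic to preserve the esters.

Because laboratories do not all obtain the same pattern, run adenosine, 5′-AMP and the ribozyme-free duplex in parallel, and compare how much ester forms and where. A duplex whose acceptor strand ends in 3′-phosphate should give very little product, confirming the site. Repeat the comparison in the ribozyme's own buffer, particularly if that contains magnesium.

Take the background from adenosine when it agrees with the duplex and shows negligible 5′-acylation. In any other case, take it from the duplex.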